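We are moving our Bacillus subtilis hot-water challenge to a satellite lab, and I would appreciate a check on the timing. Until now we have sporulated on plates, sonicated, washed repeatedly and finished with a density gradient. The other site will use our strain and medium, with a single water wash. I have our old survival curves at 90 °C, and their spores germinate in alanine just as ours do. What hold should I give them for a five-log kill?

A wet-heat survival curve reflects how the spores were cleaned as well as which strain they are. Spores given one wash generally last longer than gradient-purified ones, and the difference is greater from plates than from broth. Germination can be unchanged, as can core water and calcium dipicolinate, so your alanine check does not make the old timing transferable.

Have the satellite lab fix its washing procedure in writing and prepare at least two independent crops that way. They should heat each at 90 °C, at the working concentration in the working liquid, and plate a time series. On a graph of log10(surviving fraction), take the time at which the slower crop reaches −5. Avoid extrapolating from early points, because these curves can bend.

Add their load's warm-up time and an allowance for variation between crops. Then test the whole cycle at the coldest position, with enough once-washed spores to show five logs of killing. Published support covers few strains and gives no dependable conversion factor, so any later change in cleanup calls for fresh curves.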